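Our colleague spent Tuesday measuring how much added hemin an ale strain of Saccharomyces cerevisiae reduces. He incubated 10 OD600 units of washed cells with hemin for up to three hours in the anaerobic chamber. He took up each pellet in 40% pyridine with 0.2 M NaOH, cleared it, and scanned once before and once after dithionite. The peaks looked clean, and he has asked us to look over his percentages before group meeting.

The pyridine was at 40% while the cells were still present. That strength probably lyses yeast, freeing reductants, and the ferrous peak grows after sampling. His percentages are therefore likely too high, and no known factor repairs them.

He should repeat the experiment anaerobically, rinsing the heme off with 10% pyridine in 0.2 M NaOH for 1–2 minutes. The alkali can stay. He should then promptly spin out the yeast and adjust the cleared liquid to 20% pyridine. Four scans within 15 minutes, before dithionite, will reveal any remaining drift.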